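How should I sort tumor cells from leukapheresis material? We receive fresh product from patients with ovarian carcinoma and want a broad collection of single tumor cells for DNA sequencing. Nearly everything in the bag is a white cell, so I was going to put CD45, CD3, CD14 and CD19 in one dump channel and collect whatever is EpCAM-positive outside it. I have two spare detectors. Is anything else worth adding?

Use one spare detector to take CD45 out of the dump. Some circulating tumor cells carry it, possibly from leukocyte vesicles, so your plan could remove them from the collection unseen.

Make the lineage pool CD3, CD14, CD16, CD19, CD20 and CD56, leaving out CD56 or any other marker if the tumor expresses it. Include viability and nuclear dyes, and allow leukocyte-sized singlets. Set EpCAM positivity with fluorescence-minus-one controls and comparable healthy material. Then sort three live, nucleated, EpCAM-positive groups:

1. Collect lineage-negative, CD45-negative cells.
2. Collect lineage-negative, CD45-positive cells, and image them to exclude doublets.
3. Hold lineage-positive cells separately. Tumor cells can carry CD3, CD14 or CD16 too, but some events here will be leukocytes, so image and profile them before deciding.

Since you are sequencing anyway, compare each group's copy-number profiles with the patient's leukocytes. Tumor cells should show alterations, while leukocytes stay flat. Sort extras, because most may fail quality control. The supporting evidence is limited and may not carry over to your material, so measure yield and background for each group.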